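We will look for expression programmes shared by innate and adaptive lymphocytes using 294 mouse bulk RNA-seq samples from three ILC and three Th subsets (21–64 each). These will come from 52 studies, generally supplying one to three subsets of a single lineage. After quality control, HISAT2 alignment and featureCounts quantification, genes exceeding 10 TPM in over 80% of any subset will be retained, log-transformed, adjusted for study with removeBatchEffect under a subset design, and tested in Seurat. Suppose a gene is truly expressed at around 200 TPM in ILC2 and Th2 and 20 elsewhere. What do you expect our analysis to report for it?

I'll follow this gene from reads to the final test. At 200 and 20 TPM it should be well sampled in ordinary bulk libraries, and losses in alignment or counting should affect the subsets in similar proportion. It passes the filter comfortably, since exceeding 10 TPM in over 80% of just one subset is enough. After log transformation, the gap is about 3.3 log2 units.

Could batch correction subtract that gap? With subset in the design, removeBatchEffect fits subset and study together and removes only the study terms. Studies containing several subsets anchor the differences within a lineage. A single-subset study is shifted towards its subset's fitted level, so it keeps the pattern while adding little independent evidence. That tightens the scatter and makes subsequent p-values optimistic, but does not erase the difference.

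The weaker link is that studies generally contain only one lineage, so the overall ILC versus Th offset is poorly determined, or not estimable if no study bridges them. Some laboratory effect may remain as an apparent lineage difference. However, that moves ILC2 together with the other ILCs, and Th2 together with the other Th cells, leaving each elevated within its lineage. To obscure even the pooled pattern, the offset would need to approach tenfold, whereas my rough expectation for a well-expressed gene is twofold or so.

Seurat then receives 21 to 64 samples per subset with largely separated values. Provided the corrected values are used as already normalised data, its rank test should detect that easily, though the printed fold change depends on matching its log convention.

I expect the gene to be retained and reported as significantly higher in both ILC2 and Th2, at roughly tenfold over the other subsets of each lineage, correctly placing it in a shared type 2 programme. I would not interpret a small difference between ILC2 and Th2 themselves.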